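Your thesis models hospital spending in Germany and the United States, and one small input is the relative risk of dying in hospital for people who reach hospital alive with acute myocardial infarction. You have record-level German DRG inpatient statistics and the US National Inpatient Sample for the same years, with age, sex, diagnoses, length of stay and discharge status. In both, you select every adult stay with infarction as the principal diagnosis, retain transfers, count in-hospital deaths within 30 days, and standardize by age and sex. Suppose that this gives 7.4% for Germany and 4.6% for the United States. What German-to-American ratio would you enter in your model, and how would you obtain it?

Dividing 7.4 by 4.6 gives 1.61, and the matching selection rules make that look safe. It assumes, though, that someone who reaches hospital alive has the same chance of entering either database. Both contain inpatient stays, so we need to ask when a patient becomes an inpatient.

Imagine a man who arrives in shock and dies forty minutes later. In Germany, his treatment would commonly be billed as a one-day inpatient stay, so his death counts. In the United States, he may die in the emergency department before formal admission and never enter the National Inpatient Sample. Infarction deaths cluster in the first hours, so a few missing patients can matter greatly. Adding half a death per hundred American stays raises mortality to about 5.1% and lowers the ratio to 1.46. Adding one lowers it to 1.33. These amounts are illustrative, but the direction is clear, and age and sex standardization cannot restore absent people.

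Transfers also separate stays from people, because one patient can appear first as a survivor and then as a second admission. This dilutes both rates and partly cancels in the ratio. Dropping stays that end in transfer to another acute hospital counts each episode roughly once.

Shorter American stays leave less time to die in hospital. That would undermine a comparison of care quality, but your input is specifically death in hospital, so it needs no correction. Sampling error is negligible in files this large.

Enter 1.4 provisionally. Obtain the final ratio by adding infarction deaths before admission from the same years' Nationwide Emergency Department Sample to the American numerator and denominator, excluding those dead on arrival. Remove acute transfers out from both countries' denominators, then standardize again. I am fairly confident that omitted emergency deaths inflate 1.61, but 1.4 is my estimate until that calculation is done.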